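## *H. somni* DNA peaks late in aerated swab enrichments

When dry-frozen deep nasopharyngeal swabs from feedlot calves are incubated in aerated brain heart infusion (BHI) with glucose, *Histophilus somni* DNA in at least some culture-positive swabs keeps rising after total 16S levels off at 10 h. It peaks at about 14 h, when typical sequencing coverage is at least three times that at 10 h.

Harvesting when total 16S levels off forfeits that depth, although sequencing already separates positive from negative swabs fairly well at 10 h. Rejecting the broth because *H. somni* normally needs CO₂ and supplements in pure culture would discard a workable enrichment.

The likely explanation is that *H. somni* survives freezing and is still multiplying late in the incubation. However, qPCR at a fixed DNA input tracks its share of the DNA, not cell numbers.

## Enriching and harvesting swabs

A workable recipe is to briefly thaw a swab stored dry at −80°C and place its head in 14 mL BHI with 1% glucose. Incubate at 35°C, stirring vigorously under an air-permeable seal.

For greater sequencing depth, harvest at 14 h instead of 10 h. *Pasteurella multocida* also peaks at 14 h, with a smaller gain in coverage. *Mannheimia haemolytica* levels off by 8 h in qPCR, but its sequencing yield tends to be higher at 14 h than at 10 h.

Waiting costs four hours and some detections of *Mycoplasma bovis*, which stays scarce at both times and needs another method. Enrichment also distorts the original community proportions.

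## Checking the timing in your swabs

The 14 h peak is unproven for fresh swabs, other feedlots or other storage times, and could shift with starting load or freeze injury. Default to 14 h, but check before trusting negative results.

Enrich three or four known-positive swabs and one negative, stored your usual way. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 h, and measure copies per mL of *H. somni* and your other targets by qPCR. Plot the positives separately, because combining their results with negatives can hide the rise.

If *H. somni* never rises above its 0 h level in the positives, distrust negatives from this broth and first try fresh swabs or supplemented broth in 5% CO₂. If it rises, keep the broth and harvest when it and your other targets are jointly highest.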